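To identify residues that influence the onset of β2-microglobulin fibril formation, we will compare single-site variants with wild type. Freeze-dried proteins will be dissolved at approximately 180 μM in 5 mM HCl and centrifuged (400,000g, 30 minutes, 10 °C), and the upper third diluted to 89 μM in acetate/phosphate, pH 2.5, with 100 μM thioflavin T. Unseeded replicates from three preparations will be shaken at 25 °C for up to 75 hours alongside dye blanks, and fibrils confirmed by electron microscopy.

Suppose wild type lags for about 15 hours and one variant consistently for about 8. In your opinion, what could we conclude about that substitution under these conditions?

Let's ask what this assay needs from its material. Thioflavin T lag comparisons were developed for soluble peptides and proteins that form dye-binding amyloid, and they rely on starting essentially free of seeds. Acid-unfolded β2-microglobulin fits well: it is soluble in dilute HCl and forms ordinary amyloid fibrils at pH 2.5 with shaking.

Could freeze-drying leave more seeds in the variant? That could halve a lag, but they would have to survive our clearing step. Roughly, 30 minutes at 400,000g removes particles of a few tens of svedbergs and above, including fibril fragments, while the monomer, at 1 to 2 S, largely stays put. We also take only the upper third. Small oligomers may remain, but if they recur across three preparations, they most likely reflect the substitution itself.

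Could the variant just be brighter and cross our detection threshold earlier? Taking lag from each curve's own shape removes a constant brightness difference. Dye binding takes seconds to minutes against a seven-hour gap, and microscopy confirms that the product is fibrillar. Concentration error is similarly inadequate: with 89 μM set from the supernatant, an error of 10% or so would not plausibly halve the lag.

We can conclude that the substitution accelerates the onset of fibril formation, roughly halving the lag at pH 2.5 with shaking, so this position influences assembly. Lag combines primary nucleation, elongation and fibril multiplication, so we would need seeded experiments to help identify the affected step. The conclusion applies to the acid-unfolded protein and need not hold for the folded protein at neutral pH.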